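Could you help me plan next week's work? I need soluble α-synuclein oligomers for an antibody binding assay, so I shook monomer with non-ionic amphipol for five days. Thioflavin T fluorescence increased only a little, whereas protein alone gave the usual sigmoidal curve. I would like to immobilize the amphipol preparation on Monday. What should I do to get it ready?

First find out whether you would be immobilizing fibrils. With Aβ42, this polymer preserves oligomers already made in detergent, but lets monomer grow into plentiful fibrils. Both preparations give little fluorescence, perhaps because polymer covers the fibrils' dye sites. Whether α-synuclein does likewise needs checking.

1. Prepare negative-stain electron microscopy grids of your preparation, the equally aged control, and amphipol alone. Try 15 μM protein, one minute on glow-discharged carbon, and 0.75% uranyl formate.

2. Survey several fields on each. If your preparation is full of fibrils, the dye missed them and the batch is unsuitable. Spheres about 5 nm wide do not prove you have oligomers, since empty amphipol looks like that.

3. If fibrils are absent, characterize the material by size exclusion chromatography and limited proteolysis before using it.

4. If you must start again, try the order that suits Aβ42. Form oligomers in detergent, add amphipol, and then remove the detergent with adsorbent beads. Image that batch as well.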